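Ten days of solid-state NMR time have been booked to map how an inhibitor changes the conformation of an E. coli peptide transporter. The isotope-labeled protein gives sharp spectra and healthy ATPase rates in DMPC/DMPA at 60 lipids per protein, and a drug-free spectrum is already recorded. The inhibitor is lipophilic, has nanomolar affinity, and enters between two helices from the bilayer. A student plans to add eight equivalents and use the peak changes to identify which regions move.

**What would an unchanged spectrum say about conformation?**

It would say little, because the protein might be essentially uninhibited. Eight equivalents may leave activity near control in DMPC/DMPA, where a compound arriving through the membrane can need a few tens of times the dose that works in native-like lipids. That estimate rests on little evidence, and poor penetration is only a suspected cause.

**How should the student choose the sample conditions?**

She should first run ATPase titrations on unlabeled protein in both DMPC/DMPA and POPE/POPG (4:1), keeping 60 lipids per protein. Each needs its own solvent control, a one-hour preincubation at room temperature, and doses from 1 to at least 300 equivalents. She should use the mixture that allows inhibition at a low dose, at the ratio she verified. Forcing the issue with 300 equivalents would supply five drug molecules per lipid and risk wrecking the bilayer.

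**Can she reuse her reference spectrum after switching lipids?**

No, because lipid alone can shift peaks that she would then attribute to the drug. She must record a new drug-free spectrum and confirm that basal activity and the overall fingerprint survive the change.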